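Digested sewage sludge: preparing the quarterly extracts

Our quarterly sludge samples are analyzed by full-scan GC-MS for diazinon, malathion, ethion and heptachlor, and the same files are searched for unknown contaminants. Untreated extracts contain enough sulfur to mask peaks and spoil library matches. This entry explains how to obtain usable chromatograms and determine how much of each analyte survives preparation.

Use coarse copper granules. EPA Method 3660B cautions that copper degrades our four targets, but it refers to fine powder. For granules prepared as below, plan on recovering about 85–90% from solvent. Tetrabutylammonium sulfite looks safer, yet takes longer and can recover a minority of compounds poorly, which matters when searching for unknowns.

1. Take high-purity granules of 10–40 mesh (about 0.4–2 mm), and never substitute powder. This is the key choice. Lower surface area probably protects the analytes, although rinsing and cold may contribute, so keep every step.
2. Activate the granules with concentrated hydrochloric acid in the hood to expose clean metal.
3. Give them three ultrapure water rinses, then three of methanol, then three of dichloromethane. These clear away acid, water and methanol in turn.
4. Add about half a teaspoon to the extract, repeating until a new portion does not discolor. Sulfur loads vary too much for a fixed dose.
5. Hold overnight in the refrigerator, and supply more copper if further blackening shows that sulfur remains.
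6. Carry a blank through the treatment, because phthalates and adipates can appear as contaminants.
7. Prepare treated and untreated solvent spikes in triplicate, since an occasional analyte may lose half or more. Add internal standard after cleanup so that it cannot conceal losses.
8. Calculate recovery (%) as 100 × (analyte/internal standard, treated) / (analyte/internal standard, untreated). When comparing cleanups, inspect the 10th percentile too, because medians hide poor performers.
9. Repeat with spiked sludge extract, subtracting the native amount, and confirm that the peak at m/z 64 and 256 is absent. Support for this procedure is thin and does not cover real matrices, completeness of sulfur removal, heating, longer contact, solvents besides isooctane or levels far below 1 ng/µL.
10. If the four pesticides come back well under 80%, review particle size, acid carryover and dose first, as these are readily corrected.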